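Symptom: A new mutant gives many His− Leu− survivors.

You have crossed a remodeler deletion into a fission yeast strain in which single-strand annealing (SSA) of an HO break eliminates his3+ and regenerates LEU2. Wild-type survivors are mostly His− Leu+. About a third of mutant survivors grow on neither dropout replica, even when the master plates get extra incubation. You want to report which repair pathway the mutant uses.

Action: Genotype these colonies before naming a pathway. SSA products can score Leu− despite extra incubation, possibly through slow growth or silencing. Evidence on how often this happens is thin, so check each strain. Pick at least 10–20 double negatives from the nonselective master and sequence across the reporter. Score complete LEU2 lacking the intervening DNA as SSA, require an observed junction for end joining, and leave failed reactions unresolved. Reassign the class in proportion to the results. Then compare qPCR time courses of cutting and rebuilt junction to see whether SSA is delayed.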